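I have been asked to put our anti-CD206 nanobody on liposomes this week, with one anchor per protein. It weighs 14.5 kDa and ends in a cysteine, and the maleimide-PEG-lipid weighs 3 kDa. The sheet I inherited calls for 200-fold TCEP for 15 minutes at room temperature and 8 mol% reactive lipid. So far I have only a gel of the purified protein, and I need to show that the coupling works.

I cannot trust the buried disulfide to survive that recipe. If it opens, three thiols could couple, and my yield would still look excellent. I will cut TCEP to 5 minutes, desalt straight away, and use 4 mol% maleimide-lipid plus 4 mol% methoxy-PEG-lipid. Dividing the gel shift by 3 kDa estimates the anchors, so I want 17.5 kDa, while 23.5 would suggest three. Since nanobodies differ, I will run the inherited recipe alongside, before dialysis, and check that mine gives the lighter band without leaving much protein free.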